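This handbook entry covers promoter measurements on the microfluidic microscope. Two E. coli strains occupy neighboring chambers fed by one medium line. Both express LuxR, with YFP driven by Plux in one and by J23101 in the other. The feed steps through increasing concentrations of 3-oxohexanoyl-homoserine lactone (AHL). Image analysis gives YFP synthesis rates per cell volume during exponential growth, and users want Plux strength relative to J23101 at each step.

Most people first divide by the neighboring chamber's rate, but LuxR with AHL can repress J23101 and inflate that ratio.

1. Feed the reference separately with solvent-only medium, so its LuxR stays unactivated.
2. Divide every Plux rate by this single reference rate, so the scale stays fixed across doses.
3. Keep AHL-fed J23101 chambers only as a diagnostic, because the effect is little studied and needs checking locally. Estimate repression as 1 − (AHL-fed rate)/(solvent-fed rate).
4. Include PlacIQ and LuxR-free J23101 controls, because specific repression should spare both.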